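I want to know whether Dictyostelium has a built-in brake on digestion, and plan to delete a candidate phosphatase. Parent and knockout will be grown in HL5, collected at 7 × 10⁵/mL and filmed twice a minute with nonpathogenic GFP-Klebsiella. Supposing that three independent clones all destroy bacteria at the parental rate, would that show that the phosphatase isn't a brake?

Although this is a knockout, your prediction is a gain in performance. Releasing a restraint is hard to detect in anything already running near the top of the measurable range. Your parent will finish in 3–5 minutes, so all three clones could be faster without looking it, and you might discard a real regulator.

A fast baseline suits killing defects, but for faster killing you need to slow the parent first. Growing it to 2–5 × 10⁶/mL can give a half-life of some 17 minutes while leaving uptake apparently normal. Find the lowest density at which the parent alone takes 15–20 minutes and still feeds well, then harvest every clone at that same density. Check that ingestion rates agree, and limit your conclusion about the brake to dense cultures.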